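Electrospray mass spectrometry is meant to list the surfactants in a bacterial extract. I read that those with one rhamnose sugar can also register as having two, probably because sugar shed in the instrument joins intact molecules.

My other reading concerned hydrochloric acid, used to strip protecting groups. On very electron-rich rings it can also remove bromine or substitute chlorine, probably by reversing the bromination. In both cases a working step manufactures a plausible relative of the real compound.

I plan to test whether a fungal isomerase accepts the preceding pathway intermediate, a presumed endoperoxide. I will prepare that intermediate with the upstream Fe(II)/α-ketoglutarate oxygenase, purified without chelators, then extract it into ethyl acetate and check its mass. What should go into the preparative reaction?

My mixture could be similarly overactive. The usual Fe(II) supplement is my acid or ion source, and the O–O bond is my weak point. Unbound iron probably cleaves it, giving an isomer that would pass my mass check. I might then dismiss the isomerase without ever offering it its substrate. Chromatography exposes the false surfactant, but my isomer would have a respectable peak of its own.

I will therefore add no iron and depend on what the oxygenase carries through purification. I'll use 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate. One comparison tube gets 100 µM FeSO₄. If its product has the same mass but a different retention time, I'll give the isomerase the unsupplemented material.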